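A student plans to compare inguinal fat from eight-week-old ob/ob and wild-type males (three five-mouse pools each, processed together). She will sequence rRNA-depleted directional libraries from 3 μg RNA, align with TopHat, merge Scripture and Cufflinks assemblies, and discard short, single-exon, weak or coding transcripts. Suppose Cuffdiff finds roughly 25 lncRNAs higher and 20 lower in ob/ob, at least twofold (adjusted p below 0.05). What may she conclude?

Ribosomal RNA depletion retains transcripts with and without poly(A) tails, and directional libraries distinguish antisense lncRNAs from overlapping genes. Cuffdiff then compares each transcript between groups against one merged assembly, using variation among replicates to judge significance.

Library preparation and assembly do recover some transcripts better than others. To create a false difference, however, that bias would have to differ by genotype. Here the samples are processed together from equal, ample RNA inputs and measured against the same transcript models, so such biases largely cancel in the ratio. Pooling hides variation between individual mice, but three independent pools per genotype still provide biological replication. These effects are unlikely to produce dozens of significant twofold changes.

She may conclude that about 45 lncRNAs passing her filters are differentially expressed in inguinal fat of eight-week-old ob/ob males, roughly 25 higher and 20 lower than in wild type. They are associated with leptin-deficient obesity in this tissue and are reasonable candidates for functional study.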